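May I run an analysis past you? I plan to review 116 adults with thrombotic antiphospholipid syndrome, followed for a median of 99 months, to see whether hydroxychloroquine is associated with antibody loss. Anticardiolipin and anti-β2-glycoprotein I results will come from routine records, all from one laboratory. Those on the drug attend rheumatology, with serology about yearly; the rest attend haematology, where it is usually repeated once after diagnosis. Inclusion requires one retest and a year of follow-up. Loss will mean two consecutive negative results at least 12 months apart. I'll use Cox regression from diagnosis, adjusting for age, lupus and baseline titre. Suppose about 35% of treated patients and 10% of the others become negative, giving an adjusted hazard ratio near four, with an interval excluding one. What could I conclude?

Let's count the tests each patient gets. Over 99 months, a treated patient has roughly eight retests, giving about seven consecutive pairs that could qualify. A typical haematology patient has one retest. Since the diagnostic result was positive and loss requires two negatives, that patient cannot reach our endpoint even if the antibodies vanish permanently.

Is that enough to explain the result? Suppose 35% truly lose antibodies in both groups. If only about three in ten untreated patients get enough suitably spaced tests, we record roughly 10%. Those proportions give a hazard ratio near four with no drug effect at all. Since one retest is the usual practice, a shortfall that large is entirely plausible. Sparse testing also delays the recorded date of any loss, pushing the ratio the same way.

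Using one laboratory removes assay differences, but adjusting for age, lupus and titre cannot supply missing tests. Requiring one retest still admits people who cannot have the outcome, and the confidence interval does not account for this bias.

So we could conclude only that loss is documented more often in treated patients attending rheumatology. We could not infer that hydroxychloroquine promotes it, or that it has no effect. We should tabulate tests by group, then compare status at a single retest in a common time window, or ideally recall both groups for two tests 12 months apart. Restricting to patients with two suitably spaced retests, using interval-censored methods, is a useful check, but will leave few and selected controls.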